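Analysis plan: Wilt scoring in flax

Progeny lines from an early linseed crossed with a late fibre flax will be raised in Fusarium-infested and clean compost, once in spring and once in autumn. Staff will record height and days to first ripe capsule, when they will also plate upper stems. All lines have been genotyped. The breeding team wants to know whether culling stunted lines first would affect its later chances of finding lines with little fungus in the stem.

An early cull would seem harmless if stunting and colonisation had different QTL. These lines also segregate for maturity, however, which can tie the traits together. That route will be quantified before anything is discarded.

Within each season, we will tabulate days to maturity in clean compost (D), mean infested height over mean clean height (H), and the percentage of stems yielding fungus (C). Using clean plants keeps disease effects out of D.

The correlation expected through maturity is P = r(H,D) × r(C,D). If late lines are both more stunted and less colonised, P will be positive, and the cull would tend to remove the cleaner lines. This can happen in Arabidopsis with Verticillium, but flax may differ, so neither sign is assumed.

The remaining association will be estimated as [r(H,C) − P] / √[(1 − r(H,D)²)(1 − r(C,D)²)], with an interval from resampling lines. A small remainder would implicate maturity without proving it responsible.

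If P or the observed correlation is appreciably positive in either season, we will drop the cull. In any event, colonisation will be selected on its own measurements.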